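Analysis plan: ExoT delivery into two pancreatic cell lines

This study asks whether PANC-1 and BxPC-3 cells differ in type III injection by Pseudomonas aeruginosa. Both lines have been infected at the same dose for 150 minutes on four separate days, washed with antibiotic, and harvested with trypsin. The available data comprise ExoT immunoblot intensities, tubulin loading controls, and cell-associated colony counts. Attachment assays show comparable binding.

We will interpret ExoT intensity only alongside separate counts of internal and external bacteria. Comparable binding permits unequal uptake, internalized bacteria contribute trypsin-protected effector, and pooled colony counts cannot distinguish their share.

Matched slides will receive differently colored antibacterial stains before and after permeabilization, with bacteria bearing only the latter scored as internal. We will compare between-line ratios of both per-cell counts with the ExoT ratio. Signal that parallels internal counts will be reported as greater cell-associated effector accompanying greater uptake. Similar or negligible uptake will support an injection interpretation.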